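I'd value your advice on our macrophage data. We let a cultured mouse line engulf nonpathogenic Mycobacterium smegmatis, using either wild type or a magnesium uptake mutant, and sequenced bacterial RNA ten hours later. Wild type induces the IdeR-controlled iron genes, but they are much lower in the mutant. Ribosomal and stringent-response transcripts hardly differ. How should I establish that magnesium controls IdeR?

First find out whether the mutant can make any new protein on demand at ten hours. Quiescence would mimic repression by IdeR, and it can leave ribosomal and stringent-response transcripts at their usual relative abundance.

Introduce an anhydrotetracycline-inducible fluorescent reporter into each strain and validate it in medium. In separate macrophage wells, start two-hour pulses of 300 ng/mL at one and ten hours, with matching vehicle wells. Support for this approach comes from a single species, so check that those conditions work for your wild type.

Stain all bacteria independently, gate on the vehicle wells, and calculate positives over total for each biological replicate. Even wild type may give only a minority of responders. Plate parallel lysates to account for death.

A viable mutant that answers the first pulse but misses the second, while wild type answers both, has become generally unresponsive. If it answers both, investigate IdeR or the local environment. Afterwards, try magnesium supplementation and transporter complementation separately, remembering that recovery would implicate magnesium shortage without showing that IdeR senses it.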